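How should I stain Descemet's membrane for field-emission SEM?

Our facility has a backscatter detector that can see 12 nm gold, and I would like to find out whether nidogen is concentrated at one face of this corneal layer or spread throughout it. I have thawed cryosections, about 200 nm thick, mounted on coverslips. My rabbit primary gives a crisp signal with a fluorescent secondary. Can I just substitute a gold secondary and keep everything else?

Plan on an extra antibody between the primary and the gold. In tightly cross-linked matrix, a straight substitution can yield too few particles to reveal any pattern, even on thin sections that fluoresce well. The likely reason is that gold conjugates are too bulky to enter easily, and that applies whichever microscope you use. Plain IgG can act as a bridge, potentially reaching buried primaries and presenting more sites that gold can bind.

Buy unconjugated goat anti-rabbit IgG and 12 nm gold anti-goat IgG. Use IgG-free BSA for blocking, since the conjugate binds the IgG in goat serum and may recognize bovine IgG. Work at room temperature except where noted.

1. Refix the sections for 20 minutes in 4% paraformaldehyde, wash, and quench in PBS containing 50 mM glycine.
2. Block overnight at 4°C in 2% BSA/PBS.
3. Incubate with primary in blocking buffer overnight at 4°C, then give three 20-minute PBS washes.
4. Add the bridge, starting with two to three hours at your fluorescent secondary's concentration, and wash again.
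5. Add the gold for two hours, diluted about 1:15 in blocking buffer.
6. Give three 10-minute PBS washes, fix in 2% glutaraldehyde, and continue with your SEM preparation.

Titrate the bridge against no-primary and no-bridge controls, counting particles per length of membrane. Support for this approach is qualitative and narrow, so run a section with primary and gold anti-rabbit to see whether it helps for nidogen. An exposed surface antigen checks your reagents, although success there does not prove access to matrix. If possible, compare the pattern with super-resolution fluorescence on matching sections.

The bridge adds up to about 10–15 nm between epitope and particle. That is fine for telling the membrane's two faces apart, but unsuitable for positions separated by 10–20 nm. It also cannot help if the primary fails to bind.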